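A hasty reader of a Western blot takes the strong band seen by three suppliers' antibodies to be the target. Yet the real protein may be a fainter band below it. The antibodies can all pick out an impostor, probably because they recognise overlapping regions and cross-react alike.

Similarly, two surveys that use antibodies to recover a protein bound to DNA can miss the same occupied sites, possibly because neighbouring machinery obstructs both. Genes that the protein controls directly are then confidently called indirect targets. In both cases, the confirmation inherits the original weakness.

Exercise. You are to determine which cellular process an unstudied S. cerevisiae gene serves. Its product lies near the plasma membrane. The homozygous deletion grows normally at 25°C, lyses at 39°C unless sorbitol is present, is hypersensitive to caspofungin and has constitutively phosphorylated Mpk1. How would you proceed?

Solution. Ask whether the clues could all arise from one thing, since clues so linked count for little more than one. Like the overlapping antibodies, these all recognise the same target, wall stress. Like the surveys, they share a blind spot: none separates wall strength from internal pressure. Calling this a wall biogenesis gene could therefore be wrong, because cells that retain glycerol show every phenotype while apparently fortifying their walls.

Make three further measurements. Resuspend washed log-phase cells in water at A600 0.7, add Zymolyase 20T to 150 µg/ml, and plot the fraction of absorbance remaining, with wild-type and no-enzyme controls. Measure glycerol inside unstressed cells, using fps1Δ as a positive control. Finally, remove both GPD1 and GPD2. Slow digestion, high glycerol and suppressed phenotypes indicate glycerol homeostasis, while rapid digestion, normal glycerol and no suppression favour wall biogenesis.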